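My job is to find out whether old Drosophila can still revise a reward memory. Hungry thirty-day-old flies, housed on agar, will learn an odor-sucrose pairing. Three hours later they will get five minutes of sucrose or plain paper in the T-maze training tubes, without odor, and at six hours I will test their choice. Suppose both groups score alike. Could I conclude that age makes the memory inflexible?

I would be blaming the animal for a treatment's failure, having offered that treatment in only one place. Yet what a reward does to an existing memory can depend on where it is met. Unless the procedure works in that place, its failure tells me little about the subject.

Here the place is the maze tube, and sucrose given there causes no detectable memory loss even in ordinary flies. The same sugar in a housing vial does reduce learned approach. Equal scores are therefore what I should expect whatever age does, and I could end up reporting a defect that doesn't exist. Nobody knows why the container matters. It isn't simply a matter of leaving the training context, since vials also work for flies trained in vials.

I'll give the five-minute exposure in housing-type 25 ml vials containing 3 ml of 1% agar, lined with dried sucrose paper, with no added odor, because a novel odor protects the memory. Controls will get plain paper, and young flies will run alongside. I can argue for an age effect only if sucrose in those vials lowers the young flies' score more than the old flies'.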